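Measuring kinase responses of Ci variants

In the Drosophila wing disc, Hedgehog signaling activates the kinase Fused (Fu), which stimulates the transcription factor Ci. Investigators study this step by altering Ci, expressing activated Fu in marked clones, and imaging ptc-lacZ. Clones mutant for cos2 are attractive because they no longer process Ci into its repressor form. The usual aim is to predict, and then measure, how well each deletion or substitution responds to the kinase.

Predict each response from the sites lost as well as those retained. Without Cos2, Fu still roughly doubles the activity of intact Ci. Variants missing a site cluster instead stay level or fall, often by one-third to two-thirds. This includes hyperactive deletions that respond strongly when Cos2 is present. Removing Cos2 therefore does more than sensitize the assay. Cos2 probably helps Fu act through incomplete sites, although the inhibition is unexplained.

1. Map every alteration against all reported Fu sites, including S218, S286/T294, S1230 and S1382, even those dispensable in cultured cells. A deletion can both relieve inhibition and remove activating sites. If sites are lost, predict no rise without Cos2. Acidic mimics at other sites may leave the response nearly flat.
2. Make an endogenous knock-in the only Ci source. Include dose-matched wild type in every background.
3. Measure Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. Activating deletions may already be near maximum in the clones.
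4. Express activated Fu in smo clones with and without Cos2, ideally matching smo genotypes in the baselines. Divide clone intensity by the anterior-posterior border intensity of wild-type discs from the same experiment. Subtract activity without Fu from activity with Fu, and test two-sided.
5. Verify that wild-type Ci rises in cos2 clones, showing that the kinase works there.
6. Stain full-length Ci to separate activity from abundance. Score anterior Engrailed, since ptc-lacZ can saturate and Engrailed can repress ci.
7. Before declaring a variant unresponsive, compare its border with and without Fu kinase activity. It may respond well there despite a poor response in clones.

The evidence is narrow, relying on membrane-tethered Fu and baselines unmatched for smo. Confirm site assignments with point mutants, especially for S286/T294. Do not extend the reversal to normal border signaling or vertebrate Gli proteins.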